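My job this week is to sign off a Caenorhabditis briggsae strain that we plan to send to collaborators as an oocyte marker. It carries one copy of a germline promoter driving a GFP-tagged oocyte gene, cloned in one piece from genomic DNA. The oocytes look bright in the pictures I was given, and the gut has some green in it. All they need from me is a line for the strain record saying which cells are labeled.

Most people would write "oocytes" and blame gut granules. But this clone retains native introns, and in C. elegans such constructs can also be expressed in the intestine, possibly through intronic GATA-factor sites. That cause is unproven, so I need a measurement. I will scan the introns for leads, then image whole tagged and age-matched untagged worms identically, including long exposures. After subtracting the untagged gut mean, I will see whether the remainder exceeds control variation. If it does, only in the GFP channel and in independent insertions, the record will include intestine.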